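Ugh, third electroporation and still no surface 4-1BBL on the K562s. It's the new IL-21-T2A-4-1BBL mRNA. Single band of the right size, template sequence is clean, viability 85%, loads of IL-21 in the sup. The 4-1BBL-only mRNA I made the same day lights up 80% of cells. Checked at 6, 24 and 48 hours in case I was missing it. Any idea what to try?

I'd swap the order to 4-1BBL-GSG-P2A-IL-21, keeping IL-21's signal peptide. Putting 4-1BBL behind a secreted protein can nearly abolish surface display while secretion looks normal. The mechanism is uncertain, but 4-1BBL is a type II protein whose N-terminus must stay cytosolic. With IL-21 first, the ribosome is already docked at the ER, so 4-1BBL may be inserted incorrectly and degraded. Poor T2A skipping is the other candidate, leaving a fusion that your IL-21 assay could still detect.

To distinguish them, blot lysate and sup for 4-1BBL at about 6 hours, alongside your 4-1BBL-only control. A band around 45 kDa suggests fusion, while a normal-sized or absent band favors misrouting or degradation.

Swapping leaves a 2A remnant on 4-1BBL's extracellular end. That's worth accepting, but check costimulation alongside staining.

For now, co-electroporate your working 4-1BBL mRNA at its usual dose with an equal amount of IL-21 mRNA. Even the current bicistronic batch could supply the IL-21 for a pilot.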